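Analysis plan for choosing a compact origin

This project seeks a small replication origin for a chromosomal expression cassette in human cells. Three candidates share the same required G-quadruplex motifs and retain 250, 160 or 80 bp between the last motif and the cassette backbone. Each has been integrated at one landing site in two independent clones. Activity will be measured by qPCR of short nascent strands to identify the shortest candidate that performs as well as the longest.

**Primary comparison.** Candidates will be compared with amplicon midpoints 330 ± 20 bp downstream of the last required motif's 3′ end, along the G-rich strand. Subtracting each retained length from 330 places the midpoints 80, 170 and 250 bp into the backbone, respectively. Each product must be insert-specific.

**Rationale.** A single backbone amplicon would lie 170 bp closer to the motifs in the smallest candidate than in the largest. Because nascent strand signal is peaked, this could inflate the smallest candidate's value about twofold and conceal a real loss of activity. That magnitude has little supporting evidence, so no correction factor will be applied.

**Normalisation.** Each pair will be calibrated on the corresponding line's genomic DNA. Enrichment will be expressed per copy, relative to a strong endogenous origin in the same preparation, with background measured about 5 kb away.

**Decision.** All pairs will be run on all clones, and enrichment will be plotted against distance from the motif. We will select the shortest candidate whose profile overlaps that of the longest. A candidate with a shifted or broadened profile will not be ranked from one amplicon.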